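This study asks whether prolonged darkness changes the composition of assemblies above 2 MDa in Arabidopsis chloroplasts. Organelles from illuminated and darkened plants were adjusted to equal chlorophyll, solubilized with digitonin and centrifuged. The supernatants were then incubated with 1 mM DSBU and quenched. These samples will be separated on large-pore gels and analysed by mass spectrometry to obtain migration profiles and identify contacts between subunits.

We will use standard large-pore blue native electrophoresis on the digitonin extracts. The choice rests on the order of treatment. When intact chloroplasts receive DSBU, they become hard to dissolve in mild detergent, and recovering their largest assemblies calls for 1% SDS. Here DSBU was added to material already in solution, so it cannot have limited extraction. Adding SDS would recover nothing further and would separate any partners that had escaped linking.

Samples will be loaded at equal starting chlorophyll and run with Coomassie in the usual loading and cathode buffers. All lanes will be cut at matching positions, and the slices will be digested and measured. For each protein, we will plot iBAQ intensity against slice number, assign apparent masses from native standards and cluster the profiles.

Before comparing light and dark samples, we will confirm that subunits of known complexes cluster together. Proposed new partners will be assessed by co-migration across replicates, with interprotein cross-links as support. Failure to detect a link will not be taken to exclude an interaction.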